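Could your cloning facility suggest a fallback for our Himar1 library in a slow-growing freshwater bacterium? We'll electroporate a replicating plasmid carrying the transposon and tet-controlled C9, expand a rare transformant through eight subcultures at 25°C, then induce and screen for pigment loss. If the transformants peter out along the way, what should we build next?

Your cells spend many generations with a harmful function that is merely inhibited, and inhibition can leave enough to matter. Fibroblasts whose p53 regulator is restrained by large T still activate its targets after severe DNA damage, probably for that reason.

Here, background C9 might destroy plasmids or essential genes, making a usable host look intractable. That's only a suspicion in your species, so passage transposon-only and transposase-only controls. Both should thrive if it's right.

In that event, step down to the most active enzyme that the host can maintain. We'd build intermediate E137K with a riboswitch added to the promoter control, a combination that survives passage and yields insertions in Chlamydia. Test it against empty vector through eight subcultures, keeping Q131R-only and wild-type enzymes in reserve.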